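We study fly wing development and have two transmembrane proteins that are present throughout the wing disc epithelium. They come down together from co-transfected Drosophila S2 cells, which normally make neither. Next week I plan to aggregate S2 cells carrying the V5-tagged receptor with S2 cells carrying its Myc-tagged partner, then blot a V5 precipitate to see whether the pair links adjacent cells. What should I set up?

Above all, add an aggregation in which the receptor cells also express FLAG-tagged partner, while Myc-tagged partner stays confined to the other population. Wing cells have both proteins, and the receptor might need partner beside it to grip a copy next door. Your planned pairing could therefore fail reproducibly. Run both pairings and compare Myc per unit of precipitated receptor, since FLAG cannot demonstrate capture from neighbours. Require signal above receptor-free, Myc-free and mixed-lysate controls. This dependence is little documented, and the comparison will test whether your pair shows it.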